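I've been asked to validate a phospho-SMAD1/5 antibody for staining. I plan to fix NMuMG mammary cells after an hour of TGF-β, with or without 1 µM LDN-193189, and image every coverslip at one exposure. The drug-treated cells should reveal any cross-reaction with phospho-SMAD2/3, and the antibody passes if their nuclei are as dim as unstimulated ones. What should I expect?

Unequal imaging would be the first worry, but the exposure is fixed.

What bothers me is that my blank is made by inhibiting something, with no proof that the product disappears. A control acting on one step can leave another route open, and a sensitive detector will report it. I remember that light-switched RNA editors work in darkness too, since light only recruits an enzyme that is always active.

My drug-treated coverslip is that dark sample. I expect dimmer but possibly still positive nuclei, and I could reject a good antibody for detecting its real target.

The particular fact I need is that 1 µM LDN-193189 fully blocks BMP-induced SMAD1/5 phosphorylation but only partly blocks TGF-β's, possibly because inhibited ACVR1 still hands SMAD1/5 to TGFBR1. I'll therefore add 0.125–0.25 µM SB-431542 to it, avoiding the usual 10 µM, which would also erase the phospho-SMAD2/3 I need. Using established antibodies, I'll blot for the lowest dose giving baseline phospho-SMAD1/5 with phospho-SMAD2 largely retained, and stain those cells as my blank.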